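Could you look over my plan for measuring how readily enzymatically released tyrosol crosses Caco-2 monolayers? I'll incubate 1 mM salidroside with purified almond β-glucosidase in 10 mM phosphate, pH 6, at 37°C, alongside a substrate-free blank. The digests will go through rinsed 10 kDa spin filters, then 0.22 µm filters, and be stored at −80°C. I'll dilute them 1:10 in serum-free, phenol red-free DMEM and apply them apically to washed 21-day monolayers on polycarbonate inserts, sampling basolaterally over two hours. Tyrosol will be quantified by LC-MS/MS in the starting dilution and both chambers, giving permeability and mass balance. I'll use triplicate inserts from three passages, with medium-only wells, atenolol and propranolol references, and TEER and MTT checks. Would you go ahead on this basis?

The first thing I looked for was anything that could keep generating tyrosol during transport, since that would break the link between your starting concentration and the measured flux. Almond β-glucosidase is far larger than the 10 kDa cutoff, so it should stay behind. Undigested salidroside will pass through, and the cells might hydrolyse a little, but the polar glucoside should enter them slowly, and substantial conversion would tend to show as excess recovery. Salidroside could also fragment in the ion source, although ordinary reversed-phase chromatography should separate it from tyrosol.

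Next is whether the digest treats the cells differently from the medium used for your references. After dilution, it contributes 1 mM phosphate and at most 0.1 mM released glucose, which bicarbonate-buffered, glucose-containing DMEM should readily accommodate. Osmolality falls by roughly a tenth, a modest change that your substrate-free blank shares and TEER would flag if it mattered. Rinsing deals with filter preservatives, and the purified enzyme makes carryover of cyanogenic almond material unlikely.

Incomplete hydrolysis or losses during filtration and freezing would matter if you assumed a 100 µM dose. Because you measure the actual starting dilution, they drop out of the calculation. Both chambers also contain essentially the same serum-free medium, so ion suppression is unlikely to differ enough to distort the ratio seriously.

Finally, Caco-2 cells can conjugate tyrosol, and a small, permeable molecule may deplete the donor appreciably within two hours. Your mass balance would reveal substantial loss, and the time course lets you identify the initial linear portion. The result will describe apparent permeability of intact tyrosol, which fits your question.

I would go ahead as planned. I am fairly confident that the remaining risks are small or would be visible in measurements you already collect.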